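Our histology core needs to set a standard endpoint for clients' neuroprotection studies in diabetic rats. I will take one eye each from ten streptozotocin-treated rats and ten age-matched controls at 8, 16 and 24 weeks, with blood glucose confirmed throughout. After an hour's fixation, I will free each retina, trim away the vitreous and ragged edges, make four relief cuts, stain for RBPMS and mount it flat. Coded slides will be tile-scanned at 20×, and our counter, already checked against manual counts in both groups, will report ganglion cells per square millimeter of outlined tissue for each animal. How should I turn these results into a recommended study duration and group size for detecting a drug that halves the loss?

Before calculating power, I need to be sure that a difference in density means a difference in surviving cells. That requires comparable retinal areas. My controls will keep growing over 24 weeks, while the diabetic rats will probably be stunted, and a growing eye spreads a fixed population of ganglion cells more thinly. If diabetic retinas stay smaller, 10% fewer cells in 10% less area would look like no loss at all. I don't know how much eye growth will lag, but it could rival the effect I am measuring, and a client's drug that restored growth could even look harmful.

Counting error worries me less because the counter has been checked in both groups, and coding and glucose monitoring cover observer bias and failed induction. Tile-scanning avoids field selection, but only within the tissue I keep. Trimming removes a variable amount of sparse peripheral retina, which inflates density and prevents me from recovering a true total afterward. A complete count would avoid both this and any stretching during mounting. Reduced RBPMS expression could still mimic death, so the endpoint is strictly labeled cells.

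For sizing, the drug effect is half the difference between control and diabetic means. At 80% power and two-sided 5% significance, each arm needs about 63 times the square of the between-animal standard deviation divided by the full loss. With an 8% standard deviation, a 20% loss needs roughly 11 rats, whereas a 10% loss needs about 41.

Those numbers are useful only if the loss and its spread come from comparable tissue. Would my mounts cover the same anatomy even with gentler dissection? I cannot assume so, since the thin margin is easily torn and might be more fragile in diabetes. A total would then score missing tissue as dead cells, while overall density would be inflated.

The scans let me remove this difference afterward. I will orient each retina, register the outlines at the optic disc with the relief cuts closed, and take their overlap across both groups. Each rat will contribute its density inside that shared region. I will report eye diameter alongside it, because matching regions does not settle the growth question, and state that the excluded periphery was not assessed.

I will put the shared-region loss and standard deviation into the calculation for each age, using a conservative loss and allowing for deaths. The earliest age with a clear deficit and an affordable group size becomes our standard, if any qualifies.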